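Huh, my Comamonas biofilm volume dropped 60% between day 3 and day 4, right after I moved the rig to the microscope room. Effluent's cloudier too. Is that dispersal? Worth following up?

More likely the move knocked it off. A jolt, a passing bubble or a surge on restarting the pump can slough that much biofilm and cloud the effluent. True dispersal is possible, particularly if the flow was stopped for a while or the new room is at a different temperature, but I wouldn't chase it on this run alone.

Look at the stacks and a wet mount of fresh effluent today. Bare swathes, torn edges and large clumps point to sloughing, while hollowed colonies and lots of single swimming cells point to dispersal. Sloughing should also clear fairly quickly. If the cloudiness persists, streak the effluent and inspect the feed for contamination or back-growth. Make sure that you used the same imaging settings and comparable fields on both days.

It is worth one repeat. Keep the rig in the microscope room from inoculation, log the temperature, and image marked positions twice daily from day 2 to day 5, collecting effluent for OD or counts. If you can, give a few channels the same pump stop on day 3. A drop in undisturbed channels, with single cells leaving, would be worth pursuing, and a drop only after the pause suggests a response to oxygen or nutrient depletion. If neither drops, blame the move, and in future clamp both ends for transport and restart the flow slowly.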